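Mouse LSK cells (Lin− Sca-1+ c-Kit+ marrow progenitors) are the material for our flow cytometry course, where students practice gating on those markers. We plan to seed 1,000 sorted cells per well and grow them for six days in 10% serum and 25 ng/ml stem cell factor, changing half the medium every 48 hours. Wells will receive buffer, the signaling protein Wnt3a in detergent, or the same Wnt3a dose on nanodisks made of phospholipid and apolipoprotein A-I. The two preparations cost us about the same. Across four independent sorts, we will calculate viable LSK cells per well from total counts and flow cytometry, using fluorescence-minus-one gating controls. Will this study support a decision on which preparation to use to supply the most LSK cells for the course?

Over six days, these progenitors will divide and many will differentiate, so a crowded well could hold rather few LSK cells. Equally, a high LSK percentage could hide poor growth. Multiplying total counts by the viable LSK fraction deals with both possibilities, because it gives the number of usable cells that each well supplies.

The markers themselves can shift. Sca-1 is inducible, and stem cell factor drives c-Kit internalization, so cells falling in the gate after culture need not be functional stem cells. That would matter for transplantation, but the students only need living cells with the right staining pattern. All wells receive the same stem cell factor, and fluorescence-minus-one controls help place the boundaries, so I see no mismatch between the measurement and its purpose.

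Then I consider the carriers, which are unlikely to be inert. Phospholipid and apolipoprotein A-I exchange lipids with serum and draw cholesterol from membranes, which could alter growth independently of Wnt3a. Detergent may injure cells, and its dilution can let the lipid-bearing Wnt3a aggregate and lose activity between feeds. Empty nanodisks and detergent alone would be needed to explain a difference. Here, though, the choice is between two complete preparations of similar cost, and any help or harm from a carrier is properly part of the yield. The buffer wells will show whether either is worth adding at all.

Finally, sorts vary in quality, and half-medium changes can remove loosely settled cells. The handling is the same across treatments, and comparing preparations within each sort removes much of the shared variation. Four sorts could miss a small advantage, but should reveal a large, consistent one, and a near tie would make either choice reasonable.

Yes, I am confident that this study can support the decision. It measures the quantity the course needs, under the conditions in which the cells will be grown, and none of these concerns undermines that comparison. Go ahead as planned.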